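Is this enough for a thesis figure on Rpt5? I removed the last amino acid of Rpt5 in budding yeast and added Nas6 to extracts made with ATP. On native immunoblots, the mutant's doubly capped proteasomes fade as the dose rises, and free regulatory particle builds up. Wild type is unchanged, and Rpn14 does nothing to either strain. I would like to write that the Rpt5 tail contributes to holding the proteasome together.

Most people would compare each strain with its untreated lane and take the mutant's dissociation at face value, and here that is correct. A one-residue deletion causes trouble when it gives no response, as happens with Rpt2, whose contribution appears only once all three HbYX residues are removed. You altered Rpt5 and already have a controlled positive result, so this claim needs no further strain. Show the dose series beside wild type and Rpn14, point out both the falling doubly capped band and the rising free regulatory particle, and write your sentence.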